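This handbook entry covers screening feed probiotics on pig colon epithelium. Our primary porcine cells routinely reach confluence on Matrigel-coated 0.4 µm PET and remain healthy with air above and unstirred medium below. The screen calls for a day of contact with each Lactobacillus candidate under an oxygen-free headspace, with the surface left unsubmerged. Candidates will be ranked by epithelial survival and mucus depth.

Build the screen on 8 µm PET bearing a bonded, dried collagen film. On routine inserts, colonic sheets can disintegrate under these conditions, making a harmless strain look damaging. Support for this remedy is narrow and comes from human cells, so step 9 must precede any ranking.

1. Plasma-treat 8 µm PET (100,000 pores/cm²) for 5 minutes to activate it.
2. Apply 5% aqueous 3-aminopropyltriethoxysilane for an hour, wash, apply 1% glutaraldehyde for 30 minutes, and air-dry. This provides anchorage for collagen.
3. Prepare 1 mg/mL rat-tail collagen I in PBS with 20 mM HEPES, 53 mM sodium bicarbonate, and NaOH matching the stock's acetic acid. Neutralization permits gelling.
4. With the membrane on silicone, gel 200 µL in a 12 mm mold for 30 minutes at 37 °C. Never omit this, because cells fail to reach confluence on large pores alone.
5. Unmold and dry at 40 °C for at least 5 hours to form a roughly 5 µm film. Remove salts with three water rinses.
6. Mount with medical double-sided tape on an oxygen-impermeable insert to limit leaks. Disinfect with 70% ethanol, dry, and rinse with PBS. For cell attachment, apply 500 µL of 1% Matrigel for at least 30 minutes at 37 °C.
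7. Culture for six days submerged and four under air. Whenever the surface is exposed, provide 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin medium at 20 ng/mL Wnt-3a, since growth factor withdrawal reduces survival.
8. Plug the top in an anaerobic chamber and return it to a normal incubator, which oxygenates the basal medium. Verify apical oxygen below 1% within about 18 hours.
9. Take each pig's cells through the entire bacterial exposure on both supports, including uninoculated controls. Image whole membranes, because dead-cell stains miss detached cells.
10. Measure mucus with 1 µm beads centrally and peripherally, as the center tends to be thinner.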